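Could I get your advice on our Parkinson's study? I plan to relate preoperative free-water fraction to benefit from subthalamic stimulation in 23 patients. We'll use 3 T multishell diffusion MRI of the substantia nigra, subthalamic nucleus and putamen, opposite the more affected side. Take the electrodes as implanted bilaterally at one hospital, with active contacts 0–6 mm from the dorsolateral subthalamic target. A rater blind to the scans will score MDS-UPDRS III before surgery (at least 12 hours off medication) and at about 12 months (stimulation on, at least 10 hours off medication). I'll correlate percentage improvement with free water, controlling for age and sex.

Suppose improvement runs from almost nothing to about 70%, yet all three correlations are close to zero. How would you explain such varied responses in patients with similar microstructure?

Picture an axon in the motor subthalamic nucleus during your 12-month examination. If the contact is a millimeter away, it is driven by pulses roughly 130 times a second, disrupting pathological rhythms. At 6 mm it feels a subthreshold field and carries on much as before, however healthy its surroundings. Typical stimulation reaches roughly 2–3 mm, so your placement range spans full engagement to a near miss. Raising the current only partly compensates, because capsular and other side effects intervene. That could produce most of a spread from nothing to 70%, and adjusting for age and sex won't remove it.

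Those circuits also feel some lingering medication, but 10 versus 12 hours of withdrawal should usually shift scores far less.

My leading explanation is therefore that patients received different effective stimulation because of contact position. Localize the contacts on postoperative CT or MRI registered to the preoperative scan, and plot improvement against distance to target, or stimulation overlap with the motor territory, pairing each lead with contralateral scores. Then retest free water with that covariate. I wouldn't yet conclude that microstructure is irrelevant: with 23 patients, a zero correlation is compatible with roughly ±0.4, and placement variation could be masking a real association.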